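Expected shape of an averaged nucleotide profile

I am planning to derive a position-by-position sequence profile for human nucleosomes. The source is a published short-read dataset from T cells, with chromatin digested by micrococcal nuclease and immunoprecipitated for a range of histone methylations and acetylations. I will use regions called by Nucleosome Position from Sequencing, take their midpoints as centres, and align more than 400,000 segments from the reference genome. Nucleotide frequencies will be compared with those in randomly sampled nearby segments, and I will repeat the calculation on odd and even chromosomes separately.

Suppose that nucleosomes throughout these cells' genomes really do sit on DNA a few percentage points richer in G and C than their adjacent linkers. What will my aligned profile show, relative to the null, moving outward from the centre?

Let's draw a core extending about 73 bases either side of zero, with linkers beyond it. Our null is sampled nearby without regard to nucleosome position, so it averages core and linker DNA. If cores occupy roughly three quarters of the sequence and are four points richer in GC, we expect the core about one point above the null and the linker about three below, before any blurring.

What else differs between our sample and that null? Immunoprecipitation favours particular regions, including GC-rich promoters, but the nearby segments largely share that regional composition, so most of it cancels. For selection to overturn the shape, the captured nucleosomes would need the opposite core-to-linker contrast, which is implausible when we have supposed that the preference holds throughout the genome.

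Nuclease preference does not cancel so neatly, because our sample was cut and the null was not. Micrococcal nuclease favours A/T-rich sites, and digestion and library preparation can favour recovery of GC-richer cores. These effects could be comparable to a one-point signal, so we should not treat the amplitude as a pure biological measurement. However, they mostly reinforce the supposed contrast. Our centres are also midpoints of smoothed peaks, probably uncertain by ten bases or more, which spreads out sharp cutting signatures and largely erases ten-base periodicity while preserving a feature 147 bases wide.

We should therefore see a broad, modest GC excess over the centre, declining through the null near the core edges and dipping below it in the linkers, roughly 75–110 bases out. A and T will show the inverse. Farther out, the profile should return towards the null, possibly with a weak neighbouring peak around 180–200 bases. Odd and even chromosomes should agree closely on this shape, although they share any preparation bias in its height.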